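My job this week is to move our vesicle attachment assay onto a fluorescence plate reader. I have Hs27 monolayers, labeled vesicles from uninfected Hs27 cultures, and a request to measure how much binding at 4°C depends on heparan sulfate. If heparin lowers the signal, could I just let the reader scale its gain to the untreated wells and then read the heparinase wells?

That would assume untreated wells are brightest. By imaging, cold binding in this pairing climbs about 2- to 2.5-fold when either cells or vesicles lose their heparan sulfate to digestion, despite the preparations binding heparin and being partly blocked by it. A plate reader can saturate too.

Labs disagree on the outcome, so I need to check the direction on our plates. I'll repeat paired mock and heparinase wells at equal vesicle doses and verify digestion by immunostaining. I'll use one gain that keeps every well on scale, allowing for a several-fold climb or a drop.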